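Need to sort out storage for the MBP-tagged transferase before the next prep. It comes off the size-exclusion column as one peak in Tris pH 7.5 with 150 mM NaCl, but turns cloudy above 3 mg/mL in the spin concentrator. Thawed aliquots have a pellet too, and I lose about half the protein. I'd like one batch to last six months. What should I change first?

Stop concentrating so far, and change the buffer before the concentration step. A single size-exclusion peak followed by clouding suggests a solubility limit, provided that peak is not in the void volume. I would run the next column in 25 mM Tris or HEPES pH 7.5, 300 mM NaCl and 10% glycerol, with 0.5 mM TCEP if the protein has free cysteines, and store it at 1 to 2 mg/mL. If the peak fractions are strong enough for your assays, skip concentrating altogether.

When you do concentrate, spin for about five minutes at a time and mix gently between spins, because protein near the membrane gets far more concentrated than the bulk. Leave the MBP attached, as it is probably helping solubility.

Clear the pool at about 16,000 g for ten minutes at 4 °C, then flash-freeze single-use aliquots of 20 to 50 µL in liquid nitrogen and keep them at −80 °C. Thaw quickly in your hand, move to ice and do not refreeze. Many enzymes last six months this way.

Before committing the batch, use a little leftover protein to compare 150, 300 and 500 mM NaCl, each with and without 10% glycerol. Freeze them overnight, thaw, spin, and compare soluble protein and activity with an unfrozen sample. Aim for roughly 90% recovery, and keep the final salt concentration in the assays equal, since salt can inhibit transferases. If all of them precipitate, check the fusion's calculated pI and move the pH at least one unit away, or try 50 mM each of arginine and glutamate.

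If freezing itself remains the problem, store it in 50% glycerol at −20 °C, where it stays liquid, allowing for the glycerol carried into reactions. Whichever you choose, record the specific activity on day one and recheck at one, three and six months so that you can spot a decline before it affects your results.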